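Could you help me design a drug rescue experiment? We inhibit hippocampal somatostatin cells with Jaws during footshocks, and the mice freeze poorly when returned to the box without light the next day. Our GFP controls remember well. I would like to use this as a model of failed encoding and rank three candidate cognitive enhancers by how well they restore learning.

Most people would begin by dosing before training and ranking next-day freezing. Yet your untreated mice may already form a memory that emerges when those interneurons are inhibited again. An apparent rescue of learning could then reflect easier access to it. Reports from different labs conflict, so test your model first.

1. Train drug-free Jaws and GFP mice as before, adding Jaws mice shocked without light.
2. After about 24 hours, run shock-free sessions in both the training box and an unfamiliar arena, counterbalancing order. Somatostatin inhibition can elicit freezing in an unfamiliar place, but other manipulations may require the training cues.
3. Use two minutes off, three on and two off, matching the training fibers, wavelength and power. Measure natural recall afterward.
4. Compare groups on percent freezing under light minus the initial off value.

A reversible increase in either place, specific to light-paired Jaws mice, means you would be ranking drugs against poor retrieval of a stored memory. Uniformly poor recall, with confirmed inhibition and controls that learned, leaves an encoding or consolidation deficit plausible, though unproven.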